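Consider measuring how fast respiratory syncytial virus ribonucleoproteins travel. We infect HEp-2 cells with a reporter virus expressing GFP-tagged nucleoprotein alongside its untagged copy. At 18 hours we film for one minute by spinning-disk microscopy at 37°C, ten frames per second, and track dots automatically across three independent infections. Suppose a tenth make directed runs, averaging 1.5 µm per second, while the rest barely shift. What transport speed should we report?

If this number turned out wrong despite three consistent infections, I would look first at what all three share, which is the tagged virus. GFP on nucleoprotein could impair replication, and repetition would never reveal that. But lower yield would mainly change how many particles I see or when they appear. To change their speed, the tag would have to alter motor engagement or transport itself. Untagged nucleoprotein is present to support assembly, and the extra drag from GFP is negligible for a motor. A growth comparison with the parental virus would be useful context, but I doubt the tag substantially shifts speed during a run.

Next I wonder whether the tracker could manufacture the runs. At 1.5 µm per second and ten frames per second, a dot moves 0.15 µm per frame, less than its own apparent width. Linking should be easy unless the field is very crowded. Localisation errors of a few tens of nanometres could slightly inflate frame-to-frame speeds, but they cannot produce sustained directed travel over micrometres. Fitting displacement along each run and viewing some kymographs would deal with that.

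Then there is the averaging. Pooling every dot would give roughly 0.15 µm per second, which describes neither the movers nor the stationary majority. The latter may include tethered particles and small inclusion bodies, and a one-minute film only tells me which dots moved during that minute. This affects how I describe the moving fraction, while leaving the run speed intact.

I would report a mean speed of about 1.5 µm per second during directed runs, with about 10% of tracked GFP-nucleoprotein dots making such runs in a one-minute recording, at 18 hours in HEp-2 cells at 37°C. I would give the run definition, including how pauses were handled, and the spread across infections. That speed is entirely plausible for motor-driven transport along microtubules.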